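A sad film clip shown before a third round of decisions can lower people's mood as well as the first clip did, yet barely alter what they choose. The reason is unknown, but researchers who count on a constant effect end up with a diluted one.

In virus-infected cultures, an inhibitor of compartment acidification can cut yield sharply when newly added during replication, yet spare it when present from the outset, possibly because the cells adjust. What these cases share is that a familiar treatment achieves less than a fresh one.

Apply this to the following plan.

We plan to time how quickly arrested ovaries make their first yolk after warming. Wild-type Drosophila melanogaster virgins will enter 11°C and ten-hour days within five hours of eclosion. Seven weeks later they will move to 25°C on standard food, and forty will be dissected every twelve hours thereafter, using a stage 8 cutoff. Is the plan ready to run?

Match the parts first.

- The repeated clips and the continuous inhibitor correspond to seven weeks of cold.
- The altered choices and reduced yield correspond to ovarian arrest.
- The weakened effects correspond to yolk returning before warming.

Yolk already present would be credited to the warmth, making the restart look too fast. The plan is not ready.

The parallels favour a fresh exposure, but the flies add a complication, because arrest takes hold slowly. Roughly half have yolk after one to two weeks, probably resorbing it later. Incidence is lowest near three weeks, then climbs back to about half by six to nine in unbroken cold.

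Find this temporary window in the chosen strain by scoring four groups of ten at weeks 0, 1, 2, 3, 4, 6 and 9. Begin warming at the minimum, probably near week three, and dissect a group at that moment to measure the starting incidence.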